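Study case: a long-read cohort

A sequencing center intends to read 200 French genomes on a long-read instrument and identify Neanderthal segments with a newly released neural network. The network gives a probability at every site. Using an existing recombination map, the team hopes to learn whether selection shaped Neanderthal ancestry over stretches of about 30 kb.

**1. Why isn't it enough to correlate the network's output with recombination?**

The segments are still inferred. Established Neanderthal maps of Europeans agree well above several megabases, but weakly at tens to hundreds of kilobases. Whether this network does better is an open question. If it doesn't, a 30 kb pattern could reflect the software.

**2. How should the team find a usable scale?**

They should run a second program on the same genomes and derive frequencies from both averaged probabilities and thresholded calls. After placing these and recombination on a regular grid, they apply the maximal overlap Haar wavelet transform. At each scale they correlate coefficients among maps and with recombination, weighting chromosomes by length and removing each in turn for uncertainty. They should not borrow the older maps' cutoff.

**3. What if the maps agree only above 1 Mb?**

The 30 kb claim then lacks support. Provided the correlation with recombination also holds across maps above 1 Mb, the team should first try drawing its conclusions from those scales alone.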